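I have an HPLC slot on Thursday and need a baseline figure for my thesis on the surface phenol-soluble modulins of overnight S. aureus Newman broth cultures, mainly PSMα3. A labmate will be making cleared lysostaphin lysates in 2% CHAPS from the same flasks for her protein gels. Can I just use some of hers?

Ask her for undigested culture instead. Her lysates suit protein gels, but they yield less PSMα3 than washing whole cells, so your baseline would be too low. That holds even though the reason is unresolved.

Take 5 ml and pellet it (2,300g, 20 minutes). Give the cells a 10-minute vortex in 300 µl of 6 M guanidine hydrochloride, then spin them out (20,400g, 5 minutes). Prepare that supernatant for Thursday's run, include standards, and put it in your thesis as extractable surface PSMα3.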